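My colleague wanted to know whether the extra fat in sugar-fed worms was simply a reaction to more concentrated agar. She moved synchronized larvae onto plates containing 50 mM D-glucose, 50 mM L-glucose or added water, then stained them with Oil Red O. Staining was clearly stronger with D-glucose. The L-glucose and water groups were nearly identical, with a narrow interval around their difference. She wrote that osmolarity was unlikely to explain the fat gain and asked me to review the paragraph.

Using L-glucose as the sole osmotic control is common, and its weakness is that L-glucose can provoke a glucose response itself. When both forms move a readout, equimolar sorbitol is needed to distinguish their shared activity from osmolarity. Here, however, L-glucose matched water, so there is no shared response to explain. Those worms received the same added solute concentration and gained no detectable fat. Her reading is sound. I approved the paragraph, asking only that she report the D-glucose minus L-glucose and L-glucose minus water differences with their confidence intervals.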